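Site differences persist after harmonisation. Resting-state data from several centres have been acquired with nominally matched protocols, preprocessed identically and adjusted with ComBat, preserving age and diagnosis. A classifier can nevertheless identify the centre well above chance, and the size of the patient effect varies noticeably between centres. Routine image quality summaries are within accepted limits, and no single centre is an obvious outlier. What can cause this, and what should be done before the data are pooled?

The likeliest explanation is that ComBat corrects each feature's mean and variance but leaves site differences in covariance, which classifiers readily exploit. It also assumes a common patient effect, so real differences between centres' patients survive. These may be two separate problems, and I would check in this order.

1. Test for residual covariance. Using controls only, fit ComBat within training folds and compare linear and nonlinear site classifiers against permuted labels. Success mainly with the nonlinear one suggests covariance or distribution differences. Try CovBat, or harmonise in tangent space.

2. Compare the samples. Preserved age and diagnosis can themselves reveal the centre, so see how well those variables alone predict it. Tabulate severity, medication, illness duration and recruitment route, which are the best candidates for the varying patient effect, and test them as moderators. Use ComBat-GAM if age ranges differ and trends are nonlinear.

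3. Examine motion and state. Acceptable quality summaries can hide patient and control differences that vary by centre. Compare retained minutes, censoring, eyes open or closed instructions and drowsiness by group within each site. Repeat with matched motion and equal data length, with and without global signal regression. Steady jitter and rare jerks can give the same mean framewise displacement, so also compare the traces' spikiness, spectrum and autocorrelation. Try about five principal components of these features and motion size as covariates, adding more if the features still predict residual connectivity. Report both versions, since this can also remove real patient differences.

4. Audit the actual acquisitions. Check headers for coil, phase encoding, acceleration, reconstruction filters and software upgrades, and map the classifier's informative edges against signal dropout. Remove poorly covered parcels, and treat upgrades as separate batches.

Before pooling, estimate the patient effect within each centre from unharmonised data, with the same covariates, and draw a forest plot. Small centres can differ noticeably by chance, so examine the intervals and between-site variance. Then use random-effects meta-analysis or a mixed model with a random diagnosis slope, and check that conclusions survive omitting each centre. For prediction, validate on held-out centres without using their diagnoses in harmonisation.

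Site classification need not fall to chance for pooling to be valid. However, if a centre supplied almost only patients or controls, no adjustment can reliably separate site from diagnosis, so leave it out of the primary comparison.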